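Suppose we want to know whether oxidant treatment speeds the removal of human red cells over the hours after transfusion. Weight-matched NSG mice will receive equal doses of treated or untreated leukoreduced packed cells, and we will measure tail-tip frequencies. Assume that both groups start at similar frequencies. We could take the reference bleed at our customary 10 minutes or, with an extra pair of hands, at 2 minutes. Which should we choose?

Let D be the injected cell number, r the fraction circulating at baseline time b, and S(t) the fraction of those remaining at time t. With a roughly constant total red cell count N, representative sampling and no cells re-entering, the measured frequencies are:

F(b) ≈ Dr/N

F(t) ≈ DrS(t)/N

Dividing gives S(t) ≈ F(t)/F(b).

This interpretation fails when F(b) is temporarily depressed. That can happen in NSG mice receiving unwashed, leukocyte-enriched whole blood, where frequencies can rise for 2–4 hours for reasons still unsettled. Here the cells are leukoreduced and packed, so they decline without rebound and the division is appropriate.

Notice that r cancels. It is already below one by 5 minutes, so the ratio says nothing about initial recovery. A 2-minute bleed would capture more of that early loss, but our question concerns the following hours. In matched groups with similar starting frequencies, a 10-minute baseline can detect oxidative damage.

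Keep the 10-minute bleed, and compare 100 × F(t)/F(10 minutes) as relative survival, showing the raw frequencies too.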